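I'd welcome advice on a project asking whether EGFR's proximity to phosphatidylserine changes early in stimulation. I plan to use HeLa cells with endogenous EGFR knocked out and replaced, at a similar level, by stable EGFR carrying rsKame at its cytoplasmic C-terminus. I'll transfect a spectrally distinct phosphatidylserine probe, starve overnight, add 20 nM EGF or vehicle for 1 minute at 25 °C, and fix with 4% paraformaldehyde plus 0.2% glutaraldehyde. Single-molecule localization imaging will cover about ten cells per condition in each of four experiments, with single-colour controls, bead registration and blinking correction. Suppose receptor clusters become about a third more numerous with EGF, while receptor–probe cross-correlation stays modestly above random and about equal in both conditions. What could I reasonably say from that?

Let's separate the two measurements. Cluster counts describe how receptors are grouped, while normalised cross-correlation describes probe enrichment around the average receptor. We can get more clusters without changing their lipid surroundings, so the results are compatible.

Could rsKame be disabling the receptor? It would have to substantially disrupt activation to undermine our reading. It sits beyond a long flexible tail, EGFR generally tolerates such fusions, and expression is near native. The clustering response also argues against an inert receptor. A one-minute phosphotyrosine blot against parental cells would confirm activation, but serious impairment is unlikely.

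We should also ask what makes the correlation exceed random. Membrane folds can raise both labels together, and only a small contribution is needed to explain a modest excess. That limits claims of specific association unless we compare a general membrane marker, but matters less for comparing conditions in flat regions.

We can reasonably say that one minute of 20 nM EGF at 25 °C increases detectable EGFR clusters by about a third, with no detectable change in average proximity to probe-accessible phosphatidylserine at tens-of-nanometres resolution. The confidence interval across the four experiments tells us how large a change we exclude. Molecular contacts and other time points remain open.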